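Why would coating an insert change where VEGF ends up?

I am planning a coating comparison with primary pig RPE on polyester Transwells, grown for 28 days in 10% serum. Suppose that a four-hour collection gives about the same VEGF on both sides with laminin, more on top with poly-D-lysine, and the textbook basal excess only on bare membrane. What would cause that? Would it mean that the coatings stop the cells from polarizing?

That pattern does occur in this system, and it doesn't show a failure to polarize. Laminin reads about level, with a lot of scatter, and poly-D-lysine reads backwards, yet bestrophin-1 (BEST1) is enriched basolaterally on both. It is also basolateral on collagen IV, fibronectin and bare inserts.

The reason is still open. The coating may hold on to VEGF released beneath the cells, or four hours may leave too little time for apical clearance to produce a difference. The cells could also really be secreting less basally, so don't write it off as an artifact.

You can choose a coating without settling that.

1. Work in amounts. Multiply concentration by volume on each side. With 1 mL apically and 1.5 mL basally, matching concentrations already give a basal:apical ratio of 1.5.

2. If it is still level, try collecting for 24 hours as well as four, from the same coated and bare inserts. That is a sensible first attempt, with no promise that the bias will return.

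3. Above all, locate BEST1. Stain 10 µm cryosections from day 28, image at 63×, and take (basolateral intensity/area) ÷ (apical intensity/area). A result over one means basolateral enrichment.

4. Report both readouts, and bring transepithelial resistance and morphology into the choice. The BEST1 index tells few surfaces apart and hasn't been shown to rank them better than VEGF. If your question is secretion itself, VEGF is still what you should measure.

For routine culture, I would use 20 µg/mL laminin at 100 µL/cm², seed in 10% serum and move to 5% after three days. Expect day-28 resistance around three times that of laminin staying in 10%, and plate extras because roughly a fifth won't reach confluence. BEST1 position at 5% is unconfirmed, so stain those cultures too. If it is basolateral and the monolayers are tight and regular, stay with laminin.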